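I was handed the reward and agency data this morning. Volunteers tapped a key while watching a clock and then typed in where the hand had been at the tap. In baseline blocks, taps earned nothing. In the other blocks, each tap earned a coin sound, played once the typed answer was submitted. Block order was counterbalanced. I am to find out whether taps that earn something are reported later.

Mean shifts would worry me if both tap and sound came before the answer. People could then occasionally report the sound's time, moving the mean by roughly their error rate times the delay, and I would need to compare trial-level models. Here the answer is already submitted when the coin sounds, so there is no second event to report by mistake.

The ordinary analysis will do. I will subtract each volunteer's mean baseline error from their mean rewarded error, test those differences against zero, and give the average shift with its confidence interval.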